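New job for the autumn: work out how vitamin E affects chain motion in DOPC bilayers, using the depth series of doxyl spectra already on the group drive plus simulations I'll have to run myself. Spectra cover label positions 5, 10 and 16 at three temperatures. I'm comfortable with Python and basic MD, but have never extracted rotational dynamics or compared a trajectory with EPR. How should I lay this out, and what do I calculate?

I would extract rotational rates and order parameters by fitting the spectra, calculate the same quantities from MD, and compare their trends with depth and vitamin E content.

1. Inventory the data. Confirm the probe type, vitamin E fractions, temperatures, microwave frequency and modulation amplitude, and that there are matching vitamin-free controls.

2. Start with simple measurements. Use outer and inner hyperfine splittings for apparent order at positions 5 and, where resolved, 10. Linewidth formulas may suit position 16, but only for fast, nearly isotropic motion, below roughly 2 to 3 ns.

3. Fit the lineshapes with EasySpin's chili in MATLAB, using the MOMD model for liposomes. Fix the magnetic tensors, ideally from frozen spectra since polarity varies with depth. Vary the perpendicular diffusion rate, one ordering coefficient and the broadening. Try several starting values because rate and order trade off.

4. Build matching bilayers with about 128 lipids, using CHARMM36 and checked tocopherol parameters. Run three replicas of about 500 ns per condition, discarding roughly the first 100 ns. Begin with pure DOPC and the highest vitamin E content at one temperature.

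5. Calculate area per lipid, thickness, tocopherol depth, C-H order parameters and second-rank orientational autocorrelation functions at the labelled carbons. For the latter, match the nitroxide z axis by using the cross product of the two C-H bonds (use carbon 11 for DOPC's double-bonded carbon 10). Each correlation function approaches a plateau of S squared. Subtract it, normalise and integrate for an effective correlation time, taking errors from the replicas. Save frames every 1 to 10 ps.

6. Compare changes relative to pure DOPC, keeping order and rate separate, since chains can become more ordered without slowing much.

Unlabelled simulations are usually enough for trends in order, but doxyl groups perturb the chain and their rates may not track the lipid's. In fluid DPPC, cholesterol can slow a position 5 label while barely changing the unlabelled segment's correlation time. That may not hold everywhere, so check for vitamin E by including one or two labelled lipids per leaflet and comparing probe and host times at each composition. For quantitative comparison with EPR, calculate spectra from the label orientations with EasySpin's cardamom.

Get one control spectrum and one trajectory through the whole process before launching the rest.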